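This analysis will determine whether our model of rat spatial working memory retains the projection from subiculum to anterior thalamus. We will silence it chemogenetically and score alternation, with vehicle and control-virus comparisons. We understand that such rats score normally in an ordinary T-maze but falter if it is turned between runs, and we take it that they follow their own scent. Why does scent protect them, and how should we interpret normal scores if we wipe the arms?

Normal stationary scores will not justify removing the projection, even with wiping. Inhibition leaves a deficit that the standard task misses and rotation reveals, but the reason is less secure than the effect. Compensation using cues within the maze is the best candidate, and those cues could be texture or appearance as well as scent. It also remains possible that rotation exposes the impairment just by making greater demands.

We will therefore pretrain and test both versions, matching delay and handling and counterbalancing order. On rotated trials, a cross maze will turn unpredictably by 90° or 180° in either direction after the sample. The start will stay at room south, north will be blocked, and the room location opposite the sample will be correct.

We will estimate the virus-by-drug interaction for each version and require a three-way interaction with task before claiming specificity to rotation. Bayes factors will assess apparent sparing. If inhibition impairs rotated alternation, we will retain the projection in the model without attributing the normal stationary scores to scent.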